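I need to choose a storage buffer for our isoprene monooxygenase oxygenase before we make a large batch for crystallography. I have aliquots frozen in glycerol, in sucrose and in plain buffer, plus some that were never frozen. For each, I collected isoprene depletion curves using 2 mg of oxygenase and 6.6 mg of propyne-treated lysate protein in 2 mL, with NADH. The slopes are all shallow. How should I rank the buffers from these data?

Your vials contain about 0.3 mg of oxygenase per mg of lysate protein, with the lysate providing every partner. At that loading, healthy enzyme can give little or no activity, probably because the surplus ties up coupling protein. These slopes may therefore say little about storage damage, and I would repeat the measurement before ranking anything.

1. Pool enough lysate for the whole comparison and keep it at 6.6 mg per vial.
2. Titrate the unfrozen sample around a ratio of 0.1, using 0.17, 0.33, 0.66 and 1.32 mg. The evidence for that ratio is slim, so let this curve set your range.
3. Run treated lysate alone, a buffer blank, and mock-treated lysate with and without your original 2 mg. A drop in that last pair reveals inhibition.
4. Assay each frozen sample at two doses in the proportional range, matching glycerol and sucrose carryover across vials.
5. Calculate (sample rate − treated lysate rate) / mg of oxygenase, and express it as a fraction of the unfrozen value.

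Choose the buffer that retains most across replicates. If the signal stays too weak, add purified ferredoxin and coupling protein, each equimolar with the oxygenase.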